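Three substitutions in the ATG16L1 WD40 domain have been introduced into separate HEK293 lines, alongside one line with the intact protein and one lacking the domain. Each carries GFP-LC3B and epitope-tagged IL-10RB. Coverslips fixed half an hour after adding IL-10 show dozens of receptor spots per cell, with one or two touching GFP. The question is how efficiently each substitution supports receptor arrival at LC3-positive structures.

Let receptor vesicles enter an LC3-positive state at rate A and remain there for a mean time T. The number caught at fixation is roughly A × T. With N receptor vesicles in the cell and a chance contribution c, the measured fraction is

F ≈ AT/N + c.

We care about A/N, but see it only after multiplication by T. If encounters are fleeting, as they probably are for IL-10RB, F approaches c whether delivery is normal or defective. Similar scores after ligand alone therefore say little about genotype.

It follows that we should increase T without eliminating A. Bafilomycin A1 appears to do this by slowing onward traffic and degradation. It does eliminate V-ATPase-driven LC3 lipidation, another process requiring WD40, but a shared domain does not imply a shared inhibitor. IL-10RB overlap rises under the drug and remains lower without WD40.

The procedure follows from these terms.

1. To raise T before receptor arrives, give every line 75–100 nM bafilomycin in complete medium for one to two hours. Check that GFP-LC3B levels match.
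2. Perform any surface labelling afterwards, on ice, still in drug.
3. Start uptake with warm medium containing bafilomycin and about 50 ng/ml IL-10.
4. Fix at 30 minutes, using 100% methanol at −20°C for five minutes if staining LC3 with antibody.
5. Calculate F for each cell as LC3-positive receptor vesicles divided by N. Report N separately, as it also falls without WD40.
6. Estimate c by displacing one channel, and inspect a drug-only sample, since accumulated autophagosomes increase coincidences.
7. Calculate (F_variant − F_deletion)/(F_full-length − F_deletion). This cancels c and T insofar as the lines share them.

The ratio is meaningless unless the controls separate, so use the shortest exposure at which they clearly do. Evidence is thin on optimal timing and small defects, and F cannot identify which membrane carries the LC3.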